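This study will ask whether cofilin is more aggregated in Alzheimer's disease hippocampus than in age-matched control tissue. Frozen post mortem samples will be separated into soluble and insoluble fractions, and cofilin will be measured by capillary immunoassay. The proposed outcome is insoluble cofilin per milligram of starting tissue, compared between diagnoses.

The natural first choice is to measure a pellet after routine detergent and salt washes. However, cofilin binds actin, which survives such washing in rodent brain. For another actin-binding protein, TRIOBP-1, some human cortex samples give opposite answers: psychiatric patients have lower signal in mild pellets but detectable protein more often in stringent ones. Whether hippocampal cofilin behaves likewise is unknown, so we will validate the fraction first.

Pilot tissue containing aggregated DISC1 will undergo cold washes in 1.6 M sucrose with Triton, 1 M NaCl with DNase I, and 0.5% sarkosyl. We will assay input and pellet, requiring loss of detectable actin and retention of DISC1. If actin lingers, we will try stronger washes, and if DISC1 is lost, weaker ones. Imaging will replace fractionation if no condition meets both requirements.

Study pellets will be run under coded labels beside their homogenates. Signals too weak to quantify will be recorded as detected or undetected. The primary comparison will use cofilin in the validated stringent pellet.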